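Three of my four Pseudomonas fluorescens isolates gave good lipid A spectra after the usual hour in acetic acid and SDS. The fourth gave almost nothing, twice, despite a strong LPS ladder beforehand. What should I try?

My best bet is incomplete hydrolysis, since strains of one species can differ in acid resistance. Run equivalent amounts from before and after hydrolysis on a silver-stained gel.

- If the ladder persists, check the pH, since carried-over buffer can raise it. Then try 2% each of acetic acid and SDS, and 4% if needed, sampling hourly for about 4 hours at 100 °C. Use the mildest conditions that remove the ladder. Harsher treatment risks phosphate and acyl loss, so confirm the spectrum on independently prepared LPS using 1 M acetic acid (100 °C, 1.5 to 4 hours).
- If the ladder disappears, suspect suppression by SDS or salts, especially if mixing this sample into a good one kills that signal. Repeat the acidified ethanol wash and desalt with ammonium-form cation exchange resin.
- If there is no suppression, suspect poor recovery. Extract the pellet with chloroform/methanol/water (3:1.5:0.25) and check the washes.

Process a good isolate alongside to reveal acid damage. If nothing helps, try isobutyric acid/1 M ammonium hydroxide (5:3) on 10 mg of dried cells for 2 hours at 100 °C.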